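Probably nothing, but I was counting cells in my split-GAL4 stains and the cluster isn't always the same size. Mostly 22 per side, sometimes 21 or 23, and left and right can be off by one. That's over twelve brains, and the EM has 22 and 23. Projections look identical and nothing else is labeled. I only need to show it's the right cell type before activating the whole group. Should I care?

No, that's normal. Fly cell types of this size often differ by a cell or two between animals and hemispheres, as the EM itself shows, and touching somata are easy to miscount by one. Matching numbers, consistent projections and no other labeling are just what you want, so go ahead with the activation.

To document identity, show a representative stain beside the EM reconstructions, ideally registered to the same template, since morphology is the strongest evidence. Report 21 to 23 cells per side across twelve brains alongside the EM counts.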